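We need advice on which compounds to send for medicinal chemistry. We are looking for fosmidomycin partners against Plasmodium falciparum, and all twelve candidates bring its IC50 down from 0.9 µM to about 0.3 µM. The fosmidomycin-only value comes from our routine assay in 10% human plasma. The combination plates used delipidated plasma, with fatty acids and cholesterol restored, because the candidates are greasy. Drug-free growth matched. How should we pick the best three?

Hold off on ranking, because the medium change alone could produce that drop. Parasites treated with fosmidomycin scavenge a protective lipid, probably geranylgeraniol, even from 10% plasma. Removing lipids makes them roughly three times more sensitive while drug-free growth stays normal.

That estimate has limited support, so measure your own. Prepare whole and delipidated portions from each of several donors. Dialyze away the solvent and supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. In both media, run fosmidomycin alone, each candidate alone and the combinations together. Center the delipidated fosmidomycin series on 0.3 µM, with four twofold steps each way, widening as needed.

Score each candidate as IC50(fosmidomycin alone)/IC50(with candidate) within the same donor and medium, normalizing combination curves to candidate-only growth. A score near one means no sensitization. Advance compounds whose effect repeats in whole plasma.

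Activity in delipidated plasma or lipid-rich albumin would not prove that a compound acts independently of salvage, since both media still leave prenols available.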